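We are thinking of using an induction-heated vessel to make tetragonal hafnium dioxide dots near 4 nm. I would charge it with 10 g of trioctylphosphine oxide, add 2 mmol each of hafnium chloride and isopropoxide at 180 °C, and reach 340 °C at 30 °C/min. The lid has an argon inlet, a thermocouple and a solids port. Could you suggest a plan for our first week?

With these reagents, a 5 °C/min ramp gives monoclinic rods, while adding the premixed powder at 340 °C gives dots that X-ray diffraction indicates are tetragonal. Your faster ramp could go either way, and rods would spoil the batch. Run it once, then run one addition at 340 °C under argon counterflow, shielded in a hood. Match reagents and hold time, and log internal temperature. Compare X-ray patterns and low-dose micrographs, since intense imaging can make dots monoclinic. If both give dots without monoclinic peaks, keep your ramp. If only hot addition does, switch to it.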